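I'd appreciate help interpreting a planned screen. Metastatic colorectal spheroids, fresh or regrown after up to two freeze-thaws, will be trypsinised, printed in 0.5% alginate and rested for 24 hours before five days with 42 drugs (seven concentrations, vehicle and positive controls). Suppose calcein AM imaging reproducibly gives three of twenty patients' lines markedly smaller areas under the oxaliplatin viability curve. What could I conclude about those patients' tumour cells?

You could conclude that the tumour cells grown from those three patients are more sensitive to oxaliplatin in this assay than those from the other seventeen. With each line normalised to its own vehicle control, a smaller area means less viable material remains across the concentration range, and a marked, reproducible difference points to a stable property of the lines.

The mixture of fresh and thawed material made me consider whether freezing could have created that difference. It would have to remove resistant cells preferentially, or leave lasting damage that sensitised the survivors. However, freezing losses depend mostly on ice formation, osmotic stress and cryoprotectant access, which have little connection with how a cell handles platinum adducts. Your spheroids are also regrown before use, so acute thaw stress, which lasts roughly a few days, should have passed. All lines then share the same trypsinisation, printing and rest. One or two freezes might shift a curve slightly, but they are unlikely to produce three markedly sensitive lines, and I would accept the ranking.

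Calcein AM reports living cells with esterase activity and intact membranes, so the response over five days can include both killing and growth arrest. Your other 41 drugs will show how specific it is. If these lines respond ordinarily to most compounds, that suggests a particular vulnerability to oxaliplatin, perhaps through drug accumulation or DNA repair. If they respond strongly to most cytotoxics, faster proliferation or a generally low threshold for apoptosis is more likely.

These three patients are therefore reasonable candidates for having relatively oxaliplatin-sensitive disease at the sampled metastases. Comparing the ranking with their treatment responses would tell you how well it predicts clinical benefit.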